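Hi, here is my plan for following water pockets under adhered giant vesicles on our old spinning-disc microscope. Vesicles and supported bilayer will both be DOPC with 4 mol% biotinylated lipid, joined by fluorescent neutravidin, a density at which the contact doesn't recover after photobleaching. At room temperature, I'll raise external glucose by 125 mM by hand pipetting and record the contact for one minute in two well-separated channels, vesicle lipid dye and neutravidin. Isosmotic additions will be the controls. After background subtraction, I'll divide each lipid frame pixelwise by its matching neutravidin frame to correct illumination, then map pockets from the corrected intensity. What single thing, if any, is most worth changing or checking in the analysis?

I want the corrected lipid intensity to report where the vesicle membrane lifts off the supported bilayer. Bleed-through should be small with well-separated channels, and the isosmotic additions will reveal flow or focus disturbances from pipetting. An old spinning disc may well illuminate unevenly, so some correction is sensible. Dividing by neutravidin, though, works only if that channel reflects the illumination and is indifferent to the pockets.

The lack of recovery after photobleaching makes it tempting to treat neutravidin as a fixed reference. But that only tells me it doesn't exchange appreciably in a crowded, resting contact. It doesn't show that the layer is uniform or stays put under load. A 125 mM step corresponds to about 0.3 MPa of initial osmotic pressure difference. The bonds won't bear all of that, but water driven into the contact can only form a pocket by separating the membranes, so the links there must break, pull out or move aside. Their anchors sit in fluid DOPC, which makes lateral displacement quite plausible. Any neutravidin remaining on the lifted membrane could also move out of focus with the lipid.

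My denominator is therefore likely to change exactly where pockets form. If both signals halve, the ratio erases a real pocket. If neutravidin falls further, a dim pocket turns bright, while protein packed around its edge gives a false dark rim. The isosmotic controls would miss this because they should produce no pockets. Using a pre-shock neutravidin frame would avoid the changing denominator, but would still imprint any initial patchiness and the other laser's illumination profile.

The division carries a real risk of distorting the very features I want to map, so I'll replace it with a fixed, normalized flat-field image from a uniform bilayer, background-subtracted and recorded in the lipid channel with the same optics. I'll keep neutravidin as a separate readout of what the bonds do.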